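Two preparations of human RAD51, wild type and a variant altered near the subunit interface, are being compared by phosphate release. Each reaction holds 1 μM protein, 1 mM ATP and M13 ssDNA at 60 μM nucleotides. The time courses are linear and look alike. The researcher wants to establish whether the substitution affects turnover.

Each protomer covers three nucleotides, so 1 μM protein needs 3 μM nucleotides. These reactions supply twenty times that. If hydrolysis simply tracked bound protein, the surplus would be harmless. However, wild-type activity peaks and then declines, and variants need not decline proportionally. Equal rates here can therefore conceal a nearly twofold difference.

It follows that the peaks must be compared. Titrate both proteins from 0 to 30 nucleotides per protomer, sampling closely around 3. A weaker binder should need more DNA to peak, whereas a lower peak at the same ratio points toward slower turnover.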